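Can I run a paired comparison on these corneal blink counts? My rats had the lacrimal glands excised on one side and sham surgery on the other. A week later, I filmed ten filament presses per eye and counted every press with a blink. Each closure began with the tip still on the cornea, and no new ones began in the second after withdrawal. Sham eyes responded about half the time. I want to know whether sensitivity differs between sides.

Yes, your counts can be used as they are. Counting any blink becomes misleading when eyes often blink just after the filament lifts, because those blinks can make a reduced pressure response look like hypersensitivity. All your closures began during contact, so your totals already measure the response to pressure. Calculate 100 × positive presses / valid presses for each eye, and compare sides with a paired analysis, using the rat as the unit. Report the difference with its confidence interval. There is nothing to rescore.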